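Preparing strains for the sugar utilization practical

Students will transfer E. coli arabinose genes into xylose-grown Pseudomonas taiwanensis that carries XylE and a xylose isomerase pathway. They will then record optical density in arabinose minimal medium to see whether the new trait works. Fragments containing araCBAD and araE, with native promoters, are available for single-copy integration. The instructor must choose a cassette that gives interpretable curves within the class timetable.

Most people would include both fragments to make sure that the sugar gets in. In this strain, however, araE holds growth back for long periods that vary by clone.

1. Make the default cassette from araC and araBAD under native control, with neither araE nor its promoter. The host's existing uptake supports a prompt start.
2. Build an araE version before term as well. Experience with this gene differs from lab to lab, so check it in the teaching stock.
3. Grow at least two clones per version in parallel at the class arabinose concentration. One clone cannot show variability, and glucose cultures conceal the defect.
4. Read the cultures for up to a week, entering lag and growth rate in separate columns. An endpoint alone can make a delayed culture look successful.
5. Prepare class stocks from the original clones. A single passage on arabinose can enrich araE mutants, leaving students with a different genotype from the one on the label.
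6. Issue the araCBAD cassette unless the rehearsal shows an advantage for araE.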